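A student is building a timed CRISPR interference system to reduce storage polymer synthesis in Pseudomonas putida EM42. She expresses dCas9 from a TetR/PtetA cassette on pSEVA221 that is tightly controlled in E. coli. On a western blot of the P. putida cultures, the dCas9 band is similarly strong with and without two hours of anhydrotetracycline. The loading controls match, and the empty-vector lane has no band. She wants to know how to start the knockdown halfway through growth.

**Would more inducer solve her problem?**

No. The untreated cells already make dCas9, so what she lacks is an off state. A cassette that is well regulated in E. coli can be virtually constitutive in P. putida, even at low copy number. For this cassette, backbone and lineage, she should expect roughly 1-fold induction. The cause is unknown.

**How should she confirm this reading?**

Blots can saturate, so she should place GFP in the identical cassette and backbone. She should sample both hosts by cytometry at zero, one and two hours, using no inducer or 0.5 µM, and include empty-vector cells. Fold induction is (induced − empty)/(uninduced − empty), calculated from medians. Bright, overlapping peaks with a ratio near one confirm constitutive expression. A dose series is worthwhile only if they separate.

**Must she abandon Tet regulation?**

No. The evidence for complete failure is thin, and findings differ between laboratories. Other designs, some also called TetR/PtetA, work in this species. She should retune or replace hers and test the new construct before relying on its timing.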